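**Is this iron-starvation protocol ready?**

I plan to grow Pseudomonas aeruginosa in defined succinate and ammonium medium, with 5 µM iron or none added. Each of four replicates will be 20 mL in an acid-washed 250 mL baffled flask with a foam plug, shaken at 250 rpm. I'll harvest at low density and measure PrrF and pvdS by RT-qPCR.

**Best answer**

You're withholding a nutrient that also supports energy production, which can muffle a response if the cells are left unable to function. That is the probable reason why iron omission sometimes stalls anaerobic, nitrate-respiring P. aeruginosa with little PrrF or pvdS induction, although the iron-binding protein calprotectin in replete medium allows growth and induces both. Reports vary between labs, so anyone working anaerobically should check transcripts instead of trusting poor growth or low cellular iron.

That difficulty, however, concerns cells living on nitrate without oxygen. Shallow, dilute cultures shaken hard under foam plugs are aerobic, and your medium supplies no nitrate. Omission is an established way to induce these genes in air. Run the protocol as written, comparing PrrF and pvdS in the unsupplemented flasks with the 5 µM controls.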